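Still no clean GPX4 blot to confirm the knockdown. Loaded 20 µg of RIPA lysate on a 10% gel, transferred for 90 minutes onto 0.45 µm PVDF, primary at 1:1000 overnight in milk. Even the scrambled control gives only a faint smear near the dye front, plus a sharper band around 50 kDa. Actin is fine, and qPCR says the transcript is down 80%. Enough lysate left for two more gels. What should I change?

Switch to a 15% or 4 to 20% gel. GPX4 is about 20 kDa, so that smear near the dye front is probably your protein, unresolved and partly lost during transfer. The 50 kDa band is probably nonspecific.

Load 30 to 40 µg if you can, stop with the dye still on the gel, and transfer onto 0.2 µm PVDF in 20% methanol for about 45 minutes at 100 V. Check the low molecular weight region with Ponceau before blocking.

Save the second gel until you see the result. If small proteins transferred but the scrambled lane stays blank, reprobe with a knockout-validated antibody. For future lysates, giving all cultures 100 nM sodium selenite for two or three days usually boosts GPX4.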